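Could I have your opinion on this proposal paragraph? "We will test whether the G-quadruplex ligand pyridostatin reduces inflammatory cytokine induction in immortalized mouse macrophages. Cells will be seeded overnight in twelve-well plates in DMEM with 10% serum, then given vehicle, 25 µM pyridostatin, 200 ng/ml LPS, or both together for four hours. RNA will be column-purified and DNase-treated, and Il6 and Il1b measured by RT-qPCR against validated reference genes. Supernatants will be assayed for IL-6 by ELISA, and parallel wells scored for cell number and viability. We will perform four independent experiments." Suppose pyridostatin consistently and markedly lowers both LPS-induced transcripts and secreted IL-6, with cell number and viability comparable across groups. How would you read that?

Lower transcripts together with lower secreted IL-6 would make a real fall in cytokine production likely. Comparable cell number and viability argue against simple cell loss, and although a quadruplex ligand might interfere with reverse transcription or PCR, column purification and the independent ELISA make that a poor explanation.

What happens inside the macrophage during those four hours matters more. Pyridostatin at 25 µM is a substantial dose, and in dividing cells it can obstruct transcription and replication and provoke DNA damage signalling within hours. Such a cell can keep an intact membrane and score as viable while losing much of its capacity to make new RNA. Il6 and Il1b must rise from almost nothing, so they would be especially sensitive. Reference transcripts are generally abundant and long-lived, and would remain steady even if their synthesis had slowed sharply. The pyridostatin-only wells offer little help because resting cells have almost no cytokine expression to lose. General transcriptional impairment could therefore reproduce every stated observation.

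There is also an earlier encounter in the medium. Pyridostatin carries several protonatable amines and is in large molar excess over anionic LPS, so it might bind the stimulus before the cells detect it. However, charge alone does not usually neutralize LPS efficiently, and salts and serum proteins compete. This remains possible, but is more speculative than stress arising from the compound's known action on DNA.

I would read the result as reduced LPS-induced cytokine output, with a substantial risk that it reflects general impairment rather than selective anti-inflammatory activity. I would add one control at the same dose and timing: induction of an unrelated gene, such as Mt1 by zinc. Preserved induction would support selectivity, whereas a similar fall would favour broad suppression. I am confident that the present design cannot separate these readings, and neither outcome alone would establish a quadruplex mechanism.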